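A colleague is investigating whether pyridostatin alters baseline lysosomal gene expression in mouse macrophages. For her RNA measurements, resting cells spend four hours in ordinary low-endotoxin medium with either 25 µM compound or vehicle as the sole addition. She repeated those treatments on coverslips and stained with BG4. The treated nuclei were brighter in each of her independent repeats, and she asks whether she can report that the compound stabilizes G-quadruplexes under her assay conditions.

Most people would stain the same conditions they used for the functional readout, and here that is the right choice.

Copying a functional assay becomes risky when it involves activating macrophages with LPS, either before pyridostatin or along with it. The BG4 increase can then vanish even though the compound is active, and a separate comparison in unstimulated cells is needed. Her cells are resting and receive only compound or vehicle. Her assay already supplies the informative comparison, so there is no reason to add stimulation groups or change the schedule.

She should finish the analysis normally. For each of three independent repeats, she should measure BG4 intensity per nucleus and divide the treated average by the vehicle average. Values consistently greater than one support the statement she proposes, since the cells, concentration and duration all match her RNA experiment.

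Her wording should stop short of saying that quadruplexes cause any change in lysosomal transcripts, which staining cannot establish. With that ordinary qualification, the figure can go ahead as designed.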